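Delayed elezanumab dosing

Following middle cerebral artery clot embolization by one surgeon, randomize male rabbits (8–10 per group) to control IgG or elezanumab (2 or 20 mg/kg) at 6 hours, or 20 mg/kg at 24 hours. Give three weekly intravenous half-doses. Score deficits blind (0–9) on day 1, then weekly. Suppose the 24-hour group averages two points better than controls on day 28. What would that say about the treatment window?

It would suggest that the window extends to at least 24 hours in this rabbit model, using 20 mg/kg followed by weekly half-doses. It would not show when the window closes, or that waiting 24 hours is as good as treating at six.

Clots lodge unevenly, so could this group simply have had milder strokes? Randomizing after embolization makes any such imbalance a matter of chance, which the statistical comparison already allows for. If scores have a standard deviation of roughly 1.5–2 points, a two-point gap with nine rabbits per group is about two to three standard errors. Uneven strokes alone would seldom produce that, although the size of the benefit remains imprecise. The blinded day 1 scores also give this group a severity baseline from before the antibody could have had much effect.

A late benefit makes biological sense too. Most threatened tissue has died by 24 hours, but elezanumab blocks RGMa, an inhibitor of axon growth, and could support recovery in surviving circuits over the following weeks.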